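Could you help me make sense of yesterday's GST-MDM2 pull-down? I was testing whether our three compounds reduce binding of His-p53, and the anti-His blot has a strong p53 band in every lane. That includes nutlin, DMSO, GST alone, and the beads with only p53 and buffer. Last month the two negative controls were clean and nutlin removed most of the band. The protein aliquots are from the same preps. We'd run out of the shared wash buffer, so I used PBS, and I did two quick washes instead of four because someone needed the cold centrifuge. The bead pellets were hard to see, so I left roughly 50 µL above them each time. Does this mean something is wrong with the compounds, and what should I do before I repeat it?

This blot doesn't suggest anything is wrong with the compounds. With p53 in the beads-only and GST lanes, the background is too high to judge them, and the changed washing is the likely reason.

My first suspect is carryover of unbound p53. If you added 500 µL per wash and left 50 µL, two washes leave about 1% of the free protein, which is plenty for a strong Western band. Four would leave around a hundred times less. Plain PBS probably added to it, since the usual buffer may contain detergent or extra salt that stops p53 sticking to beads and tubes. Less likely, the p53 has aggregated during storage or thawing and is pelleting with the beads.

Before repeating, make up the original wash buffer. If you can't find the recipe, 50 mM Tris pH 7.5, 150 mM NaCl, 0.1% NP-40 and 1 mM DTT is a sensible start. Spin a freshly thawed p53 aliquot at top speed for ten minutes in the cold and use the supernatant. Then run just beads with p53, comparing yesterday's washes against four 1 mL washes of a few minutes each in proper buffer. Blot the last washes alongside the beads. Plenty of p53 in the last wash points to carryover, while a clean wash with dirty beads points to sticking or aggregation.

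If the properly washed beads still carry p53, block them with 1% BSA, raise the wash salt to 300 mM and halve the p53 input. Persistent background after that would justify a fresh p53 prep.

For the full repeat, use 20 to 30 µL of settled beads so you can see them, remove the last liquid with a gel-loading tip, and transfer them to a fresh tube during the final wash. Brief room-temperature spins with ice-cold buffer are fine if the centrifuge is busy. You can trust the compound lanes once both negative controls are clean and nutlin again reduces the band relative to DMSO.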